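What can a selection tell you about the things it throws away? Immunologists seeking B cells with mutated antibody genes usually insist on a surface marker called GL7. Some mutated cells have little of it, probably because it fades as they mature, so the harvest looks younger than the real population.

Now think of a biochemist who believes that two membrane proteins associate only when each can fish out the other. True partners often manage it one way only, perhaps because the handle used for fishing is hidden. The mechanisms differ, but both researchers have made a common trait compulsory.

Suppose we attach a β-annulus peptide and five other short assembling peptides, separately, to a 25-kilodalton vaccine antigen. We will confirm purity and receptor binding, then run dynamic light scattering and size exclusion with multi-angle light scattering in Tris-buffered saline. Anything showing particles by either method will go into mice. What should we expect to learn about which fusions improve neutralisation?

Again, one trait controls admission to the decisive experiment, so exceptions have no way to show themselves. Particles are our GL7, or our two-way capture. Having two instruments helps little, because both ask about assembly in buffer. Expect any winners to be particles, simply because nothing else competed, and expect that we may undercount useful fusions.

In fact, a β-annulus fusion can appear monomeric on both instruments and still induce higher titres and stronger neutralisation than unfused antigen. Perhaps it assembles in crowded tissue, but nobody has shown that. So give apparent monomers places in the immunisation, with a matched unfused control. If you can spare a few animals beforehand, inject comparably labelled fusion and unfused antigen into opposite footpads and image the draining nodes for at least 72 hours, since the ranking at one day can reverse. Take longer retention as encouragement only, and make your final choice on neutralisation.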